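When does a negative test mean that nothing is there?

Yeast with restored wall chitin grow poorly on the dye calcofluor. On rich medium, a moderate dose can miss partial restoration. Buffered synthetic medium reveals it, possibly by boosting chitin, whereas simply adding more dye can inhibit unrelated mutants.

Tumour cells in blood are counted by staining their cytokeratin. Directly labelled antibodies find cells rich in this protein but miss most of those with little, many of which show up with brighter, two-layer staining.

Both tests turn "less" into "none".

**Exercise**

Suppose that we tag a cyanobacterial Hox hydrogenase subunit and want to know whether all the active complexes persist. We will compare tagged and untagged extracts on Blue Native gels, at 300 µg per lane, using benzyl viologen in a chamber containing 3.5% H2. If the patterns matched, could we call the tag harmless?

**Solution**

One mild condition sets what is visible, and whatever needs more will read as blank. Complexes requiring abundant hydrogen correspond to the overlooked yeast and dim cells. Chamber gas can hide even a major Hox form, for reasons still unresolved, so the tag could abolish it without changing your pattern.

Unlike the yeast test, this one should be strengthened directly, with a deletion strain guarding against false positives. Seal the gel in anoxic 1 mM benzyl viologen, flush with 100% H2 at a vented station, and keep it sealed until no new bands emerge. Judge the tag there, keeping chamber gas only for comparison.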